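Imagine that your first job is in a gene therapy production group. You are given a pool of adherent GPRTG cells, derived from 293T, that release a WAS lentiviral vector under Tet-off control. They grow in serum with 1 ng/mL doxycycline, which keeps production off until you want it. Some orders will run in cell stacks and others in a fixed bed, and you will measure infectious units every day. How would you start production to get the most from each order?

Many of you will say that we should wash the drug away thoroughly. In stacks of these cells, whether they have one layer or ten, washing gives you a smaller total and a less predictable one. Ordinary medium changes already do the inducing.

So put down 2 × 10⁴ cells per square centimeter and give them 96 hours in their doxycycline medium. Drain it, replace it with drug-free medium, and do nothing in between. Feed daily, discard what you collect at 24 hours, and keep everything from 48 hours onward.

Now turn to the fixed bed, where swapping the vessel's contents is already a wash. Your first question must be how long you will harvest. For about three harvests, make the swap, because going without can cost roughly a third of that early yield. For a week, leave the vessel full and perfuse drug-free medium at about 0.16 mL per square centimeter per day. The doxycycline fades gradually, and in an iCELLis Nano you can get longer-lasting output and something like a quarter more virus. Those two figures are only thinly supported, so hold them loosely.

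What does washing do to the cells? Perhaps it knocks them off. There is a slender hint against that, in that a washed bed can fall off sharply while shedding few cells, although faster perfusion could play a part there. Perhaps sudden withdrawal drives a burst that exhausts them. Neither idea has been proved.

With different cells or medium, find out for yourself. Run three washed and three unwashed cultures in your intended vessel, record titer and detached cells daily, and wash in future only if that wins on cumulative yield at the last harvest.

With today's pool, leave your stacks unrinsed, exchange the bed for a short order, and rely on perfusion for a week-long one.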